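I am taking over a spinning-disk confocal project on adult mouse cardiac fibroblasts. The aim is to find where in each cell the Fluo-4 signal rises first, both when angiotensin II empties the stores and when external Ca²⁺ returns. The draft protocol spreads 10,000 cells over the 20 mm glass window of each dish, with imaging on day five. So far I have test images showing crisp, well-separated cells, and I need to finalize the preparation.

I must confine those 10,000 cells to a 10 µL drop at the center of the dry glass. Spread over the whole window, they amount to about 30 cells/mm², a tenth of the roughly 300 I want to exceed. Fibroblasts grown that thinly become myofibroblast-like by day five, with reduced release and possibly no measurable entry. Confocal resolution cannot recover a response the cells have lost.

After 24 hours of pre-plating in a flask, I will resuspend at 1,000 cells/µL and keep each drop within 6 mm, giving at least 350 cells/mm² if all attach. The dishes will sit in a humidified incubator for one to two hours before I gently add 2 mL of medium. For at least the final day, 0.01% bovine serum albumin will replace serum.

The cells will touch, so I will place my subcellular regions clear of overlaps and stay away from the patch's rim. Since the density target is approximate, I will first check a spare dish for low α-smooth muscle actin and confirm both Ca²⁺ responses in controls.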